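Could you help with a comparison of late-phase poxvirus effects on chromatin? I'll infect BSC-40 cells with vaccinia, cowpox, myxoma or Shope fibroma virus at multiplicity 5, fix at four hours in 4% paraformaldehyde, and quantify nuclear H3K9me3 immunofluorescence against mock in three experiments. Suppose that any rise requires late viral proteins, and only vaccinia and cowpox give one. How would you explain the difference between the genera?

The likeliest explanation is that the leporipoxviruses have not yet reached the stage that causes the rise. A four-hour sample cannot establish that the genera differ in their ability to increase H3K9me3.

Poxvirus late genes are expressed only after viral DNA replication begins. Vaccinia starts replicating its DNA at roughly two hours, and late proteins are only beginning to accumulate at around four, with cowpox broadly similar. Myxoma and Shope fibroma viruses run a slower cycle, with substantial late expression generally coming several hours afterwards. Timing would matter little if you sampled when all four were well into the late phase, but your fixation falls near its start even for the faster pair. Since the rise requires late proteins, you would expect this pattern even if all four viruses had exactly the same effect on chromatin. A multiplicity of 5 should infect most cells, provided the titres apply to BSC-40, but it does not equalize the pace of infection, and three experiments would reproduce the same lag.

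I would fix at about 4, 8, 12, 18 and 24 hours, each with a matched mock. Stain viral factories with a DNA dye and include a late-protein antibody or late-promoter reporter validated for each virus. Then compare nuclear H3K9me3 in cells at a similar stage of late expression, keeping the cytoplasmic factories out of your nuclear masks. A parallel set treated with cytosine arabinoside will show whether any delayed rise also depends on DNA replication, as a late effect should.

If myxoma and Shope fibroma viruses raise H3K9me3 once their late proteins accumulate, the difference is one of kinetics. If the signal stays at mock levels well after strong late expression, you would then have good reason to look for an orthopoxvirus late function that they lack, or a leporipoxvirus function that blocks the response.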